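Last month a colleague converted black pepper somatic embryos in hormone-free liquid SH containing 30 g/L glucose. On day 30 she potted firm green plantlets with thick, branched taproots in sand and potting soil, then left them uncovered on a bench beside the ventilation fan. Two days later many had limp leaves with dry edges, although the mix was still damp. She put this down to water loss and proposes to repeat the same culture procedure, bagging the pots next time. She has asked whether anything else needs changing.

Her reading is sound. Hardening losses in pepper point back to the culture medium when embryos were converted on sucrose, which leaves weak taproots and glassier plantlets. Hers were converted on glucose and rooted strongly, so the sugar needs no change. Leaves formed in culture lose water quickly in moving air, which fits the wilting. She should go ahead, keeping the next pots away from the fan and under moistened clear bags for 15 days, at about 25°C and 70% room humidity with 16-hour days.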